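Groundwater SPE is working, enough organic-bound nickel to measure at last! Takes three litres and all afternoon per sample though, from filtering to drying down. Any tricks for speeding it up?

The biggest gain is usually running samples in parallel. A multichannel peristaltic pump or vacuum manifold lets you load four to six in the same afternoon, with little attention.

- Filter inline at the well through a prerinsed, high-capacity capsule. If the water is anoxic, keep air out, because fresh iron oxides clog frits and scavenge nickel.
- See whether you need all three litres. One litre made up to a third of the final volume gives the same concentration, provided your blank stays small and you have enough solution to analyse.
- If you load PPL cartridges near pH 8, try pH 2. In river water, better retention of organic matter outweighs the nickel released by acid. Groundwater may differ, but you might need a third to a half less water. Skip this if you need intact complexes or continuity with earlier results.
- Use a wider cartridge or a disk of the same sorbent, which allows more flow. Three litres takes five hours at 10 mL/min and two and a half at 20.
- Blow the residual water out before eluting, since it is the slowest part to evaporate. Then dry the eluates together under nitrogen at about 40 °C.

Before adopting faster flow, a smaller volume or a lower pH, compare it with your present method on one split sample in duplicate, with a blank. Judge by nickel recovery, which can change even when carbon recovery holds, and then keep the pH and sorbent the same for all samples.

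If recovery suffers, keep the slow flow and load overnight from covered bottles. Collect and weigh the effluent to get each loaded volume without watching it.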